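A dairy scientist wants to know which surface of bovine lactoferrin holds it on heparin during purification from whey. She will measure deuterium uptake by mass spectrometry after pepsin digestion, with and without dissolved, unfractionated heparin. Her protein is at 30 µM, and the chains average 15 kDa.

**How much heparin should she try first?** She should use one chain per five proteins: 30 µM × 15 kDa / (1000 × 5) = 0.09 mg/mL.

**Why not saturate?** Long chains gather several proteins. Even at 1:1, everything can look protected and peptides can disappear.

**How does she settle the ratio?** Support is limited and differs between labs, so she tests 5:1, 2:1 and free protein herself, including labeling for 30 seconds or less. She keeps the lowest dose that repeatedly gives localized protection with good coverage.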